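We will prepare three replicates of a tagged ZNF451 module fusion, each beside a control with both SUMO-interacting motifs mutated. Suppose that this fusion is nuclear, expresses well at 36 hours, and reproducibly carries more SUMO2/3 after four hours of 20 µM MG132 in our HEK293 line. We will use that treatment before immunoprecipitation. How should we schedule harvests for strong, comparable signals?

Comments: A cell-wide block can divert a common supply from the target to other users. MG132 can thus reduce this module's modification, probably by draining free SUMO2/3, and is best omitted by default. With results mixed across labs, each fusion needs checking. Yours already meets that test at this dose in these cells, so any depletion is outweighed. The control also stands, as only a double mutant avoids the activity that single mutants can retain.

1. Transfect on three separate days.
2. Add MG132 to fusion and control at 32 hours.
3. Lyse at 36 hours with 20 mM N-ethylmaleimide, immunoprecipitate, and compare SUMO2/3 per tag.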